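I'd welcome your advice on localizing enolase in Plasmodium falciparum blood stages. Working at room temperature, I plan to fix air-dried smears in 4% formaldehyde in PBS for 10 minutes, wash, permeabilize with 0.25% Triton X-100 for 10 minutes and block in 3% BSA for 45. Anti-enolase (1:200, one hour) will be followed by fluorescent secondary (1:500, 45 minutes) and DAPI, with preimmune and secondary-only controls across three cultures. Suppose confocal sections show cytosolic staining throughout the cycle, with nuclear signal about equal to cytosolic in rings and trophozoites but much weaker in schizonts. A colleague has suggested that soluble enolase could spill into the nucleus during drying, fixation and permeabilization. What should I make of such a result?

Let's follow an enolase molecule in a trophozoite's cytosol. As a dimer of roughly 100 kDa, it crosses nuclear pores poorly by diffusion. The thin smear dries in seconds to a minute, leaving it immobile while the slide waits. Its best chance to move comes when fixative rewets the cell, since drying may have damaged membranes and crosslinking takes time. By the time Triton arrives ten minutes later, it is largely tethered to its neighbours, and anything still free is much more likely to wash away than to collect in a nucleus.

So your colleague's route exists, but how much would it have to do? It would need to bring an empty nucleus up to cytosolic levels in rings and trophozoites while largely sparing schizont nuclei on the same slide. We would expect general leakage to affect all stages. Different chromatin packing or envelope fragility could make it selective, but that requires an extra assumption for which we have no evidence.

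We should also ask whether our molecule merely looks nuclear because cytosolic light blurs into a nucleus only a micrometre or so across. That can contribute in thin rings. However, small schizont nuclei surrounded by stained cytoplasm should suffer at least as much as trophozoite nuclei, and they appear dimmer. Blur is therefore unlikely to explain the pattern.

With clean controls, we should read this as cytosolic enolase with a real nuclear pool in rings and trophozoites that declines in schizonts. Spillage is an unlikely explanation. We can quantify nuclear-to-cytosolic ratios in central sections, using DAPI to define the nuclei and comparing stages within each slide. Fixing one sample in suspension without drying would answer your colleague directly, but the plan is sound as it stands. The result would support stage-dependent localization, leaving any nuclear function to be established.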